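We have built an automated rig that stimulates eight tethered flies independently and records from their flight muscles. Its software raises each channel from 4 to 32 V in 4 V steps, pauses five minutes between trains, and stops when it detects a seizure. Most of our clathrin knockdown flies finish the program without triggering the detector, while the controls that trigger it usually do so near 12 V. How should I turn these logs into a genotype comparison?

You need a second program before interpreting the logs. Any fly reaching 32 V has already received seven trains, and weak trains can apparently suppress later seizures despite five-minute pauses. If this protection is stronger in the knockdown, it will look like a high threshold.

Randomly assign fresh flies of each genotype to your present program or to one delivering only 24, 28 and 32 V. Balance the groups across channels, and keep the pulses and pauses identical. Use single pulses to confirm that flies without seizures still have a giant fiber response.

Count the fraction seizing, and compare genotypes within each program using Fisher's exact test. Both programs end at 32 V, so fixed thresholds predict matching fractions for a given genotype. A knockdown that resists both probably has lower baseline susceptibility. If it resists only the long program, suspect stimulation history and do not log its non-responders as ">32 V". An extra short-program group held for 25 minutes beforehand will check whether time on the tether is responsible.

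Evidence for this protection is limited, so let your own comparison decide.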